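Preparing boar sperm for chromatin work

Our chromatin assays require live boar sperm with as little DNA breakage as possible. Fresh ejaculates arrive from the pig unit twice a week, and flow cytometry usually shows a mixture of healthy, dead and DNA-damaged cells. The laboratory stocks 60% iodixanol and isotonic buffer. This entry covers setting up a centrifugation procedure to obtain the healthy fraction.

1. Spin aliquots over single layers of 20–60% iodixanol, starting with 1,000 × g for 20 minutes. Choose as your cushion the lowest concentration at which sperm passage levels off. Calibration is necessary because the available densities rest on limited stallion work.
2. Test lighter layers, measuring DNA fragmentation, viability and morphology above and below each. This step matters most, because a cushion catches damaged cells along with healthy ones. In horses, both float on 40%, whereas about 30% (1.163 g/ml) lets damaged sperm sink.
3. Choose a separating concentration that floats intact sperm while passing damaged ones, and a lighter one through which intact sperm sink. These enclose the wanted population.
4. Bring extended semen to the separating concentration. The stock volume is the final volume times the target percentage, divided by 60.
5. Layer this between the cushion and the lighter solution, then centrifuge, so that intact and damaged cells move in opposite directions.
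6. Harvest the interface beneath the lightest layer. Assay every band against the input to confirm that damage accumulates on the cushion.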